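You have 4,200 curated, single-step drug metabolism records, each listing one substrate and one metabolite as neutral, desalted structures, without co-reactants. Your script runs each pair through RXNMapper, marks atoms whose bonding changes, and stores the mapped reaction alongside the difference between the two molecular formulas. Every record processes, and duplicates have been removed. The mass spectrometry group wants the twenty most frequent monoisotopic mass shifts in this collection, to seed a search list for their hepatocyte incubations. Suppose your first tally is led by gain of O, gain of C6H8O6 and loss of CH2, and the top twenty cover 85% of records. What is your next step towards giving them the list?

The leading differences are chemically sensible, since gain of O is oxidation, gain of C6H8O6 is glucuronidation and loss of CH2 is demethylation. Coverage of 85% is also plausible for drug metabolism, where a few reaction types recur across many substrates.

The records lack co-reactants, so RXNMapper is working on unbalanced reactions and could misassign atoms, especially in conjugates. That would matter for a list of sites of metabolism. The mass shift, however, comes from subtracting one molecular formula from another, and neither formula depends on the mapping. Auditing or rebalancing the mapped reactions would not change any number on this list.

The database holds neutral structures whereas the instrument sees ions. Provided parent and metabolite are compared as the same singly charged adduct, the added mass cancels. Desalting has removed counterions, and removing duplicates has dealt with repeated entries. Different reactions can share a formula change, as hydroxylation and N-oxidation do, but pooling those is correct for a mass search.

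Hepatocytes can also carry out successive reactions, while these records are single steps, and the published metabolites of well-studied drugs may be overrepresented. Those points limit what the frequencies predict about a new incubation. They do not undermine a request for the commonest shifts in this collection, intended only to seed a search. Cleavages will give substrate-specific losses, which should mostly fall into the tail.

My next step is to convert the signed formula differences, taken as metabolite minus substrate, into monoisotopic masses and send the ranked top twenty. The first three are +15.9949, +176.0321 and −14.0157 Da. Each row will give the formula change, exact shift, record count and a plain biotransformation label, with a note that these are single-step neutral differences covering 85% of records. While exporting, I will make one quick check for a zero shift from isomerisations, and mark it as indistinguishable from the parent by mass if it appears. I am confident that the tally answers their question and that no further work on the atom mapping is needed before they use it.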